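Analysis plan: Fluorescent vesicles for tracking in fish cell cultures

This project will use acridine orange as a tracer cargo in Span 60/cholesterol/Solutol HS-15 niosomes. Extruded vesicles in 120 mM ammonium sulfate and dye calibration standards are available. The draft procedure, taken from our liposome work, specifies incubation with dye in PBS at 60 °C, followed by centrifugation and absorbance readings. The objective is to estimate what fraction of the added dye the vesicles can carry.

The primary estimate will come from room-temperature loading, because the draft procedure risks understating uptake. Heat appears to discharge the gradient with which these niosomes trap weak bases. For doxorubicin, omitting heat improves loading, and alkaline Tris approximately doubles measured entrapment relative to PBS. That evidence is narrow and may not transfer to acridine orange, so both choices will be tested.

Vesicles will be freshly exchanged into either 0.1 M Tris, pH 9.0, or PBS, pH 7.4. Each will be incubated with dye in darkness at room temperature and, separately, at 60 °C. Aliquots taken at 15, 30 and 60 minutes will be pelleted at 4 °C. Supernatant and unspun suspension will be diluted equally in 1:1 isopropanol and Tris and read against matched dye standards. Entrapment (%) will equal 100 × (1 − supernatant concentration/total concentration).

Vesicles containing and surrounded by Tris will estimate gradient-independent uptake. Dye-only tubes will reveal precipitation, and initial and final totals will reveal loss. Any Tris advantage will be attributed to buffer and pH jointly, since they change together.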